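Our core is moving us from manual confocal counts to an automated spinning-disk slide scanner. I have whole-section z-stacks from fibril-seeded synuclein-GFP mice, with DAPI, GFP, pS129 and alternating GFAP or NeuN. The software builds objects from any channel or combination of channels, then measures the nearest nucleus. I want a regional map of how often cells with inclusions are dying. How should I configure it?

Build the object mask from GFP intensity and shape alone, calibrated on unseeded transgenic tissue and allowing compact or flame-shaped bodies. Store pS129 as a later measurement on each object. A few inclusions lack it, often beside pyknotic nuclei, so intersecting the two masks would erase deaths from your map. Inspect those objects by eye, as the association is only qualitative.

Map pyknotic hosts over all hosts separately for neurons and astrocytes. Astrocytes can dominate late pathology and far outlive affected neurons, making a badly damaged region appear spared.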